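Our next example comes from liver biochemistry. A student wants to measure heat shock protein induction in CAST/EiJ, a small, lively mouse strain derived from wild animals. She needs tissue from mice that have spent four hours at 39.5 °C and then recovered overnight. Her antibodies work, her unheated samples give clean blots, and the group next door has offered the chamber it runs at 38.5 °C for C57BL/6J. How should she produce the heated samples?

She should start the chamber about five degrees below the neighbours' setting and let her own animals' temperatures tell her how far to raise it.

A mouse makes heat, so it settles somewhere above the surrounding air. The setting she needs is 39.5 °C minus that excess. The excess is about one degree in C57BL/6J but about six in C58/J. If her mice are anything like the latter, the borrowed setting will overheat them, and so might a seemingly careful 37.5 °C. Her blots would then reflect a harsher stress than she intended. Those figures rest on limited work in young males and give her no value for CAST/EiJ. Liveliness is grounds for caution, although nobody has established that activity causes the difference.

First, she agrees the limits with her veterinarian and implants transponders in two or three mice. At least three days later, she puts them in at 33.5 °C and about 30% humidity. She takes readings at five-minute intervals until they flatten, and at least every twenty minutes afterwards.

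Only a flat trace below target justifies more heat, and then only 0.5–1 °C at a time. When the hottest animal gets close to 40 °C, she backs off. Any animal that touches 40.5 °C or looks distressed comes out to be cooled. She has her setting when every individual remains within half a degree of 39.5 °C for a whole session.

In each run, all mice, controls included, get 0.5 ml of saline at the start, midpoint and end. Because sudden cooling can send them into hypothermia, she finishes with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Then she can collect the next day's livers and report both air and body temperatures beside the blots.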